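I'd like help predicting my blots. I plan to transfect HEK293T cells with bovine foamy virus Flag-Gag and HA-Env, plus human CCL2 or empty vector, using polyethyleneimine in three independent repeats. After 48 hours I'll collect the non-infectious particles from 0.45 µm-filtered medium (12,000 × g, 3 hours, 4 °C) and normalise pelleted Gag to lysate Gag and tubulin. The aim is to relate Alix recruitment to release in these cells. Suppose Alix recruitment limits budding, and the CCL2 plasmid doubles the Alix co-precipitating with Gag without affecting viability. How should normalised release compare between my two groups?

Normalised release should be higher with CCL2 than with empty vector, plausibly approaching twofold. Expect a stronger pelleted Gag band relative to lysate Gag, with similar tubulin.

Alix links Gag to the ESCRT-III machinery that severs budding particles. If its recruitment is limiting, doubling it should increase release, although the gain will be smaller if another step then becomes limiting. Your normalisation accounts for differences in Gag expression, and unchanged viability argues against leakage from dying cells.

Might human CCL2 behave differently from the bovine protein? That would matter for a claim about cattle, but you are relating Alix recruitment to release in HEK293T cells, where the human protein already produces the change you need.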